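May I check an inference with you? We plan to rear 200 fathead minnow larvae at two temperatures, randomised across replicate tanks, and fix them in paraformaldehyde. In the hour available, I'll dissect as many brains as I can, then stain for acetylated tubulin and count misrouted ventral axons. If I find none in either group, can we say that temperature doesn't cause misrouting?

Tank effects would worry most reviewers, but you have randomised across replicate tanks.

Your real sample size is set by a slow manual step, and such bottlenecks make uncommon events easy to miss. At five minutes each, you'll examine six brains per group. A defect affecting one fish in ten would escape you about half the time, so you could wrongly declare warmth harmless.

Consider changing the fixative. Zebrafish larvae fixed in 2% trichloroacetic acid and briefly digested with collagenase can be swirled apart in batches, probably because their proteins aren't cross-linked. The intact brains stain well for tubulin, though some antigens and bright-field detail deteriorate.

For minnows this is only a lead. Fix spares that way overnight at 4°C, wash, digest in 1 mg/mL collagenase for 10–20 minutes, wash and swirl. If both groups give whole brains with continuous ventral tracts, process all 200 likewise. Otherwise, budget two long days for dissection.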